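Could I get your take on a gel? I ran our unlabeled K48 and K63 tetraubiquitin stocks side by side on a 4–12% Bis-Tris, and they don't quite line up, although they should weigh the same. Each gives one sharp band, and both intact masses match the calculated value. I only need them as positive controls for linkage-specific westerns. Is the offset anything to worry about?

No, that offset is expected. Ubiquitin chains are joined through different lysines, so they have different shapes even in SDS, and ubiquitin also resists complete unfolding. K48 and K63 tetramers therefore migrate differently despite their identical mass, and neither has to line up with the 34 kDa position on your ladder. With single sharp bands and correct intact masses, both stocks are fine to use.

For the westerns, start with about 50 to 100 ng per lane and run both chains on each blot, so that each also serves as the negative control for the other antibody. Warm them in sample buffer at about 40 °C for 10 minutes, since boiling can make ubiquitin chains smear.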